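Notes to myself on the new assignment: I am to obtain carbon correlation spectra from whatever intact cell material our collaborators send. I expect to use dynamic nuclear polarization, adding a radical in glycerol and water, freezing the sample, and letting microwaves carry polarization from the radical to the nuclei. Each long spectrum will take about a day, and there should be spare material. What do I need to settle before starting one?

I need to know that the cells themselves gain signal. Dialyzed Aspergillus fumigatus mycelium that has been frozen gains nothing from mixing with radical solution, yet around thirtyfold from grinding in it. If that arrives, I'll grind it for 10–15 minutes.

Anything else gets gentle mixing first, since a pestle could harm it. I'll run carbon cross-polarization with microwaves on and off, holding other settings fixed, and calculate on divided by off for peaks unique to the cells. A good ratio means I start. A poor one means I grind a matched portion and repeat the measurement.

My benchmate asks, "But what does grinding actually do? Would your plan change if you had that wrong?"

It probably gets radical into the wall, though it might instead disperse clumps and blend glycerol with trapped water, so that everything freezes as an even glass. My plan holds either way, because the ratio measures the gain whatever produces it. I'll use the gentlest preparation that sufficiently enhances the peaks I need.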